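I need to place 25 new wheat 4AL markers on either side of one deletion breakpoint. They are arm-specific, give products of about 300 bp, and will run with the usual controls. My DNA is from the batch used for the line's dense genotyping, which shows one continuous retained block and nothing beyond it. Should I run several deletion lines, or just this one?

Letting one stock decide can be risky, because anything it carries unannounced becomes part of your answer. A mutant virus and its supposedly matched control can differ at many overlooked sites, for instance, unless their whole genomes have been compared.

With deletions, the danger is an unseen piece of the tip, like that in 4AL-13, which makes distal markers appear proximal. This is why a line known only from banding needs its positives confirmed in lines broken farther out.

Your line's content, though, has already been established by dense markers, in the very DNA you will use. Run just this one. With the controls behaving, score retained markers as proximal and missing ones as distal.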